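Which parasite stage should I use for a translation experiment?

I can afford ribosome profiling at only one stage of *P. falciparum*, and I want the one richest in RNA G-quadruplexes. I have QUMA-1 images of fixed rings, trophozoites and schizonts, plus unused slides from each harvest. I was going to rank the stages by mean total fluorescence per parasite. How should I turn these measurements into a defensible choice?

A quick ranking could spend your budget on whichever stage has the most DNA. Schizonts carry many genome copies, and much of the QUMA-1 staining in fixed parasites seems to come from nuclear DNA, with only some attributable to RNA. The selectivity seen in human cells is therefore a poor guide. Support for this is still thin, but your unused slides let you test it.

For every stage, give separate permeabilised slides an hour at 37°C in buffer alone, DNase at about 0.12 U/µl, RNases A and T1, or both enzyme treatments. Follow with 1 µM QUMA-1 and DAPI, keeping an extra slide unstained. Make sure DNase has removed the DAPI signal, and measure nuclei and cytoplasm separately where you can resolve them.

Within each stage, (buffer-only − digested)/(buffer-only − unstained) gives the rough share lost to each enzyme. Let only the RNase-sensitive, DNase-resistant component inform your choice, remembering that it does not measure folding in living cells. If it barely exceeds background, choose by when your transcripts of interest are expressed.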